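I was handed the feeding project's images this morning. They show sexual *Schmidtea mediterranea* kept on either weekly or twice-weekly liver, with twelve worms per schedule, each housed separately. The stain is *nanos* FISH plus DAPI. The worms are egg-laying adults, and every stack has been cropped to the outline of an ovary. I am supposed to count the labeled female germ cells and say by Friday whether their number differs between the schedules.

My first question is whether one probe is enough. It wouldn't be in fresh hatchlings, where the future ovary region beside the brain holds many *nanos* cells that lack *piwi-1* and are probably somatic. With those animals I would require both transcripts, or my female numbers would more than double.

But these are adults, and the images are confined to formed ovaries. Within that organ, the large majority of *nanos* cells are germ cells. Yolk progenitors also express the gene at this age, but they lie outside the outlines. The existing stain will do, and applying a hatchling correction would only make good counts wrong.

I'll hide the feeding labels, move through each stack and mark every nucleus wrapped in *nanos* signal once. Then I'll add the two ovaries together so that each worm contributes one value. Friday's report will show all the values and the difference between group means, with a confidence interval. I'll label the axis "*nanos*-positive ovarian germ cells per worm."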